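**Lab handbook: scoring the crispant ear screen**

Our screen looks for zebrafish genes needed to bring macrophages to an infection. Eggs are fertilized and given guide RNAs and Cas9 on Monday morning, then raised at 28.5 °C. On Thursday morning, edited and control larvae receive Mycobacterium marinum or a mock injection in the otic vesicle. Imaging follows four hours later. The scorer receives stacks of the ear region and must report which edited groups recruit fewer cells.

Monday's eggs are three days old on Thursday, so the standard interior count applies.

1. Confirm the dates on the dish. Age matters because at four days macrophages enter less readily and cluster outside the ear, which would require counting that tissue as well.
2. Count only the macrophages within the vesicle wall, since this can reveal recruitment defects at three days.
3. Subtract each group's mock mean from its infected mean to remove resident and wound-attracted cells. Compare the result with that of the controls to identify weaker recruitment.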